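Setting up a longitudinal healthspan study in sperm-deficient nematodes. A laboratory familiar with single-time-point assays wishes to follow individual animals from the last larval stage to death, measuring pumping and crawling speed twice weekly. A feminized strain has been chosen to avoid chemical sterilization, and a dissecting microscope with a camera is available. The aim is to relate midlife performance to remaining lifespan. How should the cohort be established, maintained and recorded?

Synchronize by timed egg lay and place about 120 L4 females singly on coded 35 mm OP50 plates at 20°C, before males can mate with them. Call this day 0, exclude any that produce progeny, and aim for three independent cohorts. If the strain is fog-2, vulval rupture may take over half, leaving about 50 old-age deaths per cohort. Losses vary between labs, so first follow twenty animals until death to gauge rupture and workload.

Twice weekly, film pumping on food for 30 seconds at 30 frames per second or faster. Then transfer each animal to a fresh plate, allow a fixed settling period, and film crawling for one minute at calibrated magnification. Check survival daily.

Keep one row per animal per session, recording immobility as zero, and log death or censoring dates with reasons. Choose the midlife age beforehand, such as day 8, and relate performance to subsequent survival by Cox regression, stratified by cohort. Censoring ruptures may bias this, so repeat it counting them as deaths.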